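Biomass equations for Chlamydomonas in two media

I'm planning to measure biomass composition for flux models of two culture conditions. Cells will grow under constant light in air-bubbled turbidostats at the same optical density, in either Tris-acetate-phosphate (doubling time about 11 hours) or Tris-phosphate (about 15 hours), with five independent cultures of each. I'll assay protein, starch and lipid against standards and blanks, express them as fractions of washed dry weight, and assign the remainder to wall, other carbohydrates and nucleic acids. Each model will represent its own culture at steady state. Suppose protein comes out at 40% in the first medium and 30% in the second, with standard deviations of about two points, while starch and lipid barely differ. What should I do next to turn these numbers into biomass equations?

I first ask whether the protein gap could be noise. With five cultures each and standard deviations of two points, its standard error is about 1.3 points, so a ten-point difference is convincing. It could reflect growth rate rather than acetate itself, but that would only matter if I were claiming a cause. Each model needs the composition of its own culture, whatever produced it.

So I would build two separate equations. At roughly 110 g per mole of residues, protein contributes about 3.6 mmol of amino acids per gram dry weight with acetate and 2.7 without, distributed using a measured or published amino acid profile. I would convert starch at 162 g per mole of glucose residues, and lipid using representative molecular masses. The remainder is about ten points larger in Tris-phosphate, and I would divide it among wall, other carbohydrates and nucleic acids using stated assumptions, allowing for pigments and ash and avoiding counting wall protein twice. Then I would add polymerisation and growth-associated ATP costs, check that each equation yields one gram of biomass, and set growth rates to about 0.063 and 0.046 per hour, respectively.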